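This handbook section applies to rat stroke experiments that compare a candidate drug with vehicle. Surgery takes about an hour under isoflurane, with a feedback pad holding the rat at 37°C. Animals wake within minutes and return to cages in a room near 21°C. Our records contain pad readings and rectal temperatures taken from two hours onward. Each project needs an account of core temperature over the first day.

Expect unwarmed rats, including vehicle controls, to fall to about 34.5°C roughly 45 minutes after waking and recover over a few hours. Isoflurane dilates skin vessels and suppresses heat production, and regulation can stay impaired after the gas clears. Do not count on stroke fever, since even warmed hypertensive rats may run only 37–38°C after filament occlusion.

1. Pilot sham and stroke animals with implanted loggers reading every five minutes. Two-hour checks can miss the trough, and its size in stroke animals is inferred from rats without stroke.
2. Record air temperature beside the cages, because it strongly affects heat loss.
3. Set each cage half over a 37°C mat for about six hours, so the rat can choose its position.
4. Compare minimum, time to minimum and time below 36°C across treatments. Read the absolute values too, because matching groups may all be cold.
5. Log for 24 hours and extend warming if needed, because occasional rats cool later.
6. Confirm any benefit at measured normal temperature, because cooling itself protects the brain.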